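To measure DNA repair, yeast geneticists divide colonies obtained with a cut plasmid by colonies from an intact control. A control carrying chromosome-end repeats can itself fail in mutants short of the helicase Pif1, probably because the repeats hinder its maintenance. A depressed count inflates apparent repair. In general, the condition under test can disturb the yardstick too.

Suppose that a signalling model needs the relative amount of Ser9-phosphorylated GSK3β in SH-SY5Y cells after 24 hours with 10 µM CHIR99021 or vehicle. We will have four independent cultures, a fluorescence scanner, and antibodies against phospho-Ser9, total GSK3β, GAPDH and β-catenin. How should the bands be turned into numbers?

The customary divisor, total GSK3β, is also what the treatment attacks. If a divisor shrinks under treatment, the result grows by the same factor. The drug here resembles the mutation, and total GSK3β the control plasmid. Should the total halve while the phospho band holds steady, the model would be fed a doubling that never occurred.

That halving is illustrative, but the fall is real: this exposure reduces GSK3β protein as well as its activity. Divide each band by GAPDH, then divide the treated value by its matched vehicle value. Give the model phospho-Ser9 and total GSK3β as separate fold changes. Keep cultures whose total has dropped, provided that loading is comparable and β-catenin has risen.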